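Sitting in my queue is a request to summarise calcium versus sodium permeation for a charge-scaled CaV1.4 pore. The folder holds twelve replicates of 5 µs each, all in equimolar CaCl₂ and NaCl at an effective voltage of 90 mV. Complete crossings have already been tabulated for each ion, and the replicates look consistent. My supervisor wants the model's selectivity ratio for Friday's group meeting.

I should pool the crossings and report calcium divided by sodium, with an exact counting interval. I would distrust that ratio as a guide to physiological selectivity if the runs had been driven at around 200 mV or more, where a simulated pore can lose its calcium preference. These all used an effective 90 mV, which is already in the appropriate range, so no rerun is needed. I will put the voltage and raw counts beside the ratio, since the few sodium events will dominate its uncertainty, and send it off.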